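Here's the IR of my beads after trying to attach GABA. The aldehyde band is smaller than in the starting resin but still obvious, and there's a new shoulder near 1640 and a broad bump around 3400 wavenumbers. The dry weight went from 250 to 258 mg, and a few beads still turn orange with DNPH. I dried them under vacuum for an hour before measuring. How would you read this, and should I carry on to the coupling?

I'd hold off, because the aldehyde band and DNPH colour both indicate incomplete loading. From your description, 1640 could be unreduced imine or water, and 3400 could be water or methanol. An 8 mg gain could also be solvent after only an hour's drying.

Wash a sample with DCM, dry it overnight and repeat the IR. If both features fade, they were solvent, while a persistent shoulder suggests imine.

Either way, repeat the reductive amination. GABA dissolves poorly in the usual solvents, so if yours is indole aldehyde resin, use twenty equivalents in 3:2 acetic acid/methanol overnight at 37 °C. Remove water with plenty of 3 Å sieves, as orthoformate can give lower loading. Decant from the sieves and reduce overnight with thirty equivalents of fresh cyanoborohydride, vented in the hood. Protect the acid before coupling.

Alternatively, use ten equivalents each of a suitable ester and cyanoborohydride overnight in DMF with 1% acetic acid, on fresh resin. That also protects its acid during coupling. Proceed once DNPH is negative and chloranil is positive after a base wash.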